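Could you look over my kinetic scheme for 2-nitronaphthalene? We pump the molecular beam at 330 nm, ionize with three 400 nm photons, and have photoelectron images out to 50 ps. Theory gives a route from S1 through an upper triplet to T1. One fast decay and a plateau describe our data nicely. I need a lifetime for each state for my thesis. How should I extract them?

The usual fit treats an unseen triplet as emptying instantly, but it could be slow and invisible. Ionization generally preserves the hole, so a deep hole requires a high cation state. Calculate each state's configuration, especially triplets lacking low-lying singlet counterparts, and remove the excited electron to identify its cation. At that excited state's geometry, subtract the energy gap between them from your 9.3 eV. If little or nothing remains, suspect a blind spot. Test it with extreme-ultraviolet probing or transient absorption pumped at 330 nm, keeping solution lifetimes separate from gas-phase ones.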